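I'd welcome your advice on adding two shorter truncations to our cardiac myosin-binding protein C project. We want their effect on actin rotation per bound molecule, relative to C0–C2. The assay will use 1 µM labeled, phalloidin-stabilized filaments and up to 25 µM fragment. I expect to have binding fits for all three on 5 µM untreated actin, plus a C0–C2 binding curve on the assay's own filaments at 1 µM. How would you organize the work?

Put your effort into getting that 1 µM binding curve for both truncations as well. C0–C2 follows its prediction below 10 µM, but that tells you nothing certain about its relatives. The shorter C0–C1 reaches only around half its predicted occupancy, and the explanation is still missing. If either truncation does likewise, it will seem half as effective per molecule as it really is, and you might blame the deleted region.

First, set up cosedimentation for all three with the rotation assay's actin concentration, label, phalloidin, buffer and temperature. Make the samples 200 µl so that you can quantify the pellets.

Next, take every series up to 25 µM, including C0–C2, and determine the fragments bound per protomer at each point.

Then lay the curves predicted from 5 µM actin over those values, and update any existing per-molecule numbers where they part. Don't borrow C0–C1's factor of two for the new constructs.

Finally, plot the rotational response against measured occupancy, and judge the truncations against C0–C2 on that plot.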